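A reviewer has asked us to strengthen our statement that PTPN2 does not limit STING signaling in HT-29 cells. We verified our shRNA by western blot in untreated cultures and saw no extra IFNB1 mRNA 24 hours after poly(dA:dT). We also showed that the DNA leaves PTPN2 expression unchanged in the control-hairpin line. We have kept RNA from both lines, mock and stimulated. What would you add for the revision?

The missing measurement is PTPN2 in the stimulated knockdown cells. Poly(dA:dT) can reverse transcript depletion by 24 hours while leaving controls untouched, so neither existing check shows that your knockdown lasted.

Start by quantifying PTPN2 and IFNB1 across the four stored groups. Using ΔCq = Cq_gene − Cq_reference, report the PTPN2 left under each condition as 2^−(ΔCq_knockdown − ΔCq_control). Give the shRNA-by-stimulation interaction on ΔCq for both transcripts, with a figure normalized to mock controls.

Should the stimulated value approach 1, withdraw the statement until you have tested a knockout or acute inhibitor, ideally with overexpression too. Such recovery has only limited support at the RNA level and need not mean that protein returns, so extend your western across the stimulation period. Persistent protein loss, at a dose that leaves IFNB1 room to rise, would make your negative much stronger, although redundancy or bypass would remain possible.

Finally, repeat the comparison with cGAMP. Poly(dA:dT) can signal through RIG-I as well, so it cannot alone support a claim about STING.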